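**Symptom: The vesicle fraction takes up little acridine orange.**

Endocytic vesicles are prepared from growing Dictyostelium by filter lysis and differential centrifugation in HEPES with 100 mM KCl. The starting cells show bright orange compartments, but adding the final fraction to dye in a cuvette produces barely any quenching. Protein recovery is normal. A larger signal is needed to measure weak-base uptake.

The usual first move is to add more ATP and wait. That may fail, because acidity lost during isolation can be hard to rebuild. Suspect the KCl: monovalent ions beyond about 25 mM can aggregate and alkalinize these vesicles, most likely through cation entry in exchange for protons.

**Remedy:** Start again from cells, letting sucrose provide the osmotic support. Per litre, dissolve 71.9 g sucrose (210 mM), 4.77 g HEPES free acid, 1.05 g K₂SO₄, 0.35 g NaCl and 0.20 g MgCl₂·6H₂O. Titrate to pH 7.3 with Tris, avoiding KOH and NaOH, and add 0.154 g dithiothreitol on the day. Lyse and spin cold in this solution. Never dilute the sucrose, and omit long gradient purifications. Take up the pellet in the same solution plus 1 mM ATP and 10 mg/ml albumin, then assay immediately.

**Verification:** The threshold is approximate and has not held in every laboratory. Compare both buffers using FITC-dextran-loaded vesicles, looking at pH and aggregates. Then pilot acridine orange, confirming that 2 µM nigericin reverses its uptake.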